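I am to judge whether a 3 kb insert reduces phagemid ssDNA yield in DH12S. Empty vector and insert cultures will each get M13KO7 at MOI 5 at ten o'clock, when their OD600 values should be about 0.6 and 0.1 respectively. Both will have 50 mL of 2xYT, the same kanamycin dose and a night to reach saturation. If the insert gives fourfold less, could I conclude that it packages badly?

The dose per cell is matched, but the number of cells treated isn't. It is tempting to think that overnight growth erases such a difference. Yet if later generations contribute little, the head start survives in the product, even after the densities have converged.

My empty vector would begin with six times as many infected cells. With DH12S and M13KO7, infection at 0.6 can give several times more ssDNA than at 0.1, perhaps because secretion fades over divisions. That alone could produce the fourfold gap, and I would be blaming the insert for my timetable.

So I couldn't draw that conclusion. Because yield can track the cells initially infected, I'll let each 50 mL culture reach 0.6 in its own time, then add about 1.2 × 10¹¹ pfu. Extra helper can't make up for missing cells, and diluting the faster culture after infection could destroy its yield. The density effect isn't seen in every lab, so I'll include empty vector infected at 0.1 to check it. I'll compare digested particles from 1 mL of replicate cultures on a gel, and attribute to the insert only a gap that persists at matched density.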